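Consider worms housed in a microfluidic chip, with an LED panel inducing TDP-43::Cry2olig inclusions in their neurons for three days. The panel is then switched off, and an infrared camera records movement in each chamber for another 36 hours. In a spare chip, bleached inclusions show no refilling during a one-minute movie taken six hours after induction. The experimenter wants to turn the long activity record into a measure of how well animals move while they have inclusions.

Averaging the whole record assumes that inclusions survive throughout it. To see whether bleaching supports this, suppose material leaves with half-life h. The fraction leaving during an interval t is 1 − 2^(−t/h). For h = 360 minutes, that is about 0.2% in one minute, but 75% in twelve hours. A flat trace is thus compatible with extensive overnight loss.

Real decay need not be exponential. These inclusions can persist, immobile, for six hours and dissolve near twelve, with fluorescence eventually becoming chiefly nuclear. Their lifetime must therefore be observed directly.

1. Sampling has to span hours, so image at 0, 1, 6, 12, 16 and 24 hours. Blue excitation can induce new clusters, so each time requires its own chip.
2. Prolonged light can temporarily immobilize even the tag's own clusters. Include Cry2olig-only chips instead of assuming short-pulse kinetics.
3. Let N(t) be the mean count along 20 micrometers of neurite in illuminated animals. It includes a background D(t), measured in equally old unlit animals, so the induced part is N(t) − D(t). Dividing by its initial value gives R(t) = [N(t) − D(t)] / [N(0) − D(0)]. Since dying neurons could also lower counts, confirm that cells are intact and their signal is mainly nuclear.
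4. Activity represents the induced burden only while R is near one. Average that portion alone, with sibling images as confirmation. Lacking a curve, use at most the first six hours. Footage after a night of darkness describes recovery, including any lasting damage.
5. Both the unlit fusion and illuminated Cry2olig alone can impair movement, so compare against both over the same interval.

The arithmetic is general, but the twelve-hour value is a qualitative estimate from one weakly expressing model. Findings from other groups are mixed, so measure R in your own strain and chip before choosing the cutoff.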